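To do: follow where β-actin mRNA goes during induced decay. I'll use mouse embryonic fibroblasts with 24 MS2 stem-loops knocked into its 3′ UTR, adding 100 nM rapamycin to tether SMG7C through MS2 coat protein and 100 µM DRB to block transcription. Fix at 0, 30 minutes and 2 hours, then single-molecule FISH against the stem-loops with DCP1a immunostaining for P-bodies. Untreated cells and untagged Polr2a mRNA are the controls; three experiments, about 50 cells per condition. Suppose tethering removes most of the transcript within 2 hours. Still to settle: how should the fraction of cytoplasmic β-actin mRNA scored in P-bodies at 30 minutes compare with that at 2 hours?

It helps to set the rates side by side. Losing roughly 80–90% in 2 hours implies a half-life of about 35–50 minutes, while rapamycin tethering and diffusion to P-bodies take minutes. At 30 minutes, much of the transcript should therefore remain, with recruitment well under way.

Your probes could also detect coat-protected stem-loop fragments. If a tenth of the starting tags persisted in P-bodies, they would dominate the late signal. However, that problem is best established in yeast, and mammalian decay machinery generally clears these arrays. I wouldn't expect it to dominate here, and coding-region probes in a second colour would confirm that.

The denominator shrinks too, so fewer molecules in P-bodies needn't mean a smaller fraction. If all transcripts were equally susceptible, the fraction would plateau. In practice, late survivors should be enriched for poorly tethered or recently exported molecules, which are mostly dispersed.

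I expect a higher P-body fraction at 30 minutes, falling by 2 hours as the recruited RNA is cleared, with little change in Polr2a or untreated cells. Absolute P-body counts should fall more sharply than the fraction, so report both, using integrated intensity because one focus can hold many transcripts.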